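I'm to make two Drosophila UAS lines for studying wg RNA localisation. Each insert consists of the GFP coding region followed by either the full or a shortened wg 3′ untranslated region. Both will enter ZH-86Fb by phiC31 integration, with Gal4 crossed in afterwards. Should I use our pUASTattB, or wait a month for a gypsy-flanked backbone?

Position effects are the obvious worry, but both inserts share one landing site.

More interesting is having wg material behind a supposedly silent promoter. Residual activity matters when its product acts in tiny amounts. Untagged Wg and several other Wnts in pUASTattB can kill injected animals, probably through hsp70 leak. Labs' results differ for Wg, so if I were expressing the ligand I'd choose insulation and check survival.

But my inserts contain no Wg coding sequence. Any leak will make a little GFP, and there is no ligand for development to respond to. Waiting would gain me nothing. I'll clone both into pUASTattB, inject the customary 200 to 300 embryos each, and screen for founders as usual.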